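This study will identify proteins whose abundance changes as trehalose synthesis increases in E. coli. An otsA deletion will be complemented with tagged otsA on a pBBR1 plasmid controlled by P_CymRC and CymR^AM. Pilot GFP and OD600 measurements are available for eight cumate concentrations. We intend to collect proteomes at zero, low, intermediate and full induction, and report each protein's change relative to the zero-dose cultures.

Before any proteomes are collected, the repressor will be reverted to Ser110 and Ala171, with P_CymRC and the codon-optimized cassette retained. The evolved residues increase basal expression on pBBR1 and compress the titration range. Left in place, they could give us a partly complemented reference and intermediate samples that are nearly saturated, obscuring real responses.

The revertant is expected to be tighter than both the evolved and canonical circuits, but this will be verified on our backbone in our strain. Doses will be reselected from a series spanning a few micromolar to 200 µM, extended if unsaturated, plus solvent alone. Reporter output will be (fluorescence − blank fluorescence)/(OD600 − blank OD600).

The reference will be assessed by western blot and by measuring trehalose against the enzyme-free deletion. A missing band will not establish inactivity. Consequential background will prompt single-copy integration and retesting.

We will also profile an empty circuit and a circuit-free backbone, each with and without cumate. CymR alone can shift the proteome in Burkholderia, and these controls will show whether repressor or inducer effects need separating from trehalose effects here.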